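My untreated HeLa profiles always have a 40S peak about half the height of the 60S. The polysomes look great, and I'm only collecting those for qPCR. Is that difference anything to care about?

No, that's what a normal profile looks like. The detector mostly measures RNA, and the 60S subunit contains a little over two and a half times as much as the 40S, roughly 5,300 nucleotides against 1,900. Equal numbers of free subunits therefore give a 40S peak around a third to a half the size of the 60S. The exact heights also depend on peak width and on overlap with the 80S.

With a consistent ratio and good polysomes, you can carry on collecting. I'd only look again if the pattern changed between conditions, for example if the 40S nearly vanished while the 60S grew, or if shoulders appeared on the heavy side of the polysome peaks.

For the qPCR, add an equal amount of a foreign spike-in RNA, such as luciferase, to each fraction before extraction, because recovery varies across the gradient. If you want to claim a change in translation, keep some input lysate and ideally the lighter fractions too, since polysomal RNA alone can't distinguish better translation from more transcript.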